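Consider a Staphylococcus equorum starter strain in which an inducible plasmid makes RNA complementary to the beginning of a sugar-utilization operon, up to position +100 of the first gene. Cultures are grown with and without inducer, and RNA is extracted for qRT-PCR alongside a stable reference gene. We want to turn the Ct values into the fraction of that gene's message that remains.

Begin with what can serve as template. Set the uninduced message to 1. After induction, let f be intact message, d be downstream pieces surviving cleavage at the paired site, and a be antisense plus residual plasmid. A primer pair counts every molecule carrying its entire amplicon.

- A pair inside the targeted region counts at least f + a.
- A downstream pair counts f + d.
- A pair running from early in the targeted region to beyond its end counts approximately f.

Large a masks the loss in the first case. In the second, stable pieces make d approach 1 − f, so the reading stays near 1 however small f becomes. Another downstream pair shares that error. Only the third design excludes both terms, because cut message is discontinuous and the construct lacks the outer primer site.

Hence the main assay uses a forward primer at +10 to +30 and a reverse at +160 to +200. Estimate d by comparison with an amplicon at +250 to +370, and assay each subsequent gene too. Follow the antisense across its transcribed vector-insert junction. Since position distinguishes the templates, a single random-primed cDNA from DNase-treated RNA suffices. Since f can rebound as antisense declines, take early and late samples.

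With doubling each cycle, quantity scales as 2^(−Ct). Defining ΔCt as target minus reference gives, for each amplicon individually:

Fraction remaining = 2^[−(ΔCt induced − ΔCt uninduced)].

Now test the main assay's assumptions. Plasmid without chromosomal DNA should yield essentially nothing, and empty-vector cells should yield a ratio near 1. An equal blend of induced and uninduced RNA, reverse-transcribed together, should yield (1 + f)/2 unless antisense disturbs the reactions.

Low f alone means local loss, while depleted later genes may also shape the phenotype. Unchanged readings despite antisense expression call for a protein or activity assay.

The evidence that d is large is limited and mixed. Measure it, since complete decay would make it zero.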